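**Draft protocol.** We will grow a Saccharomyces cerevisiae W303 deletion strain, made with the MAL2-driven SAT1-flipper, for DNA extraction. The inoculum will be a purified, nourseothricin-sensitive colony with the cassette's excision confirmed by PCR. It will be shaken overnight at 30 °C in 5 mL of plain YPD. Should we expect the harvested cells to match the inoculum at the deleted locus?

**Comments.** Growing a flipper strain on glucose can mean trusting a promoter to be silent when it is only turned down. While the cassette is integrated, leaky FLP recombinase expression probably keeps removing it. Such strains risk becoming mixed in plain broth and grow poorly in nourseothricin broth, so they belong on YPD plates with 10 or 75 µg/mL of the drug.

Residual expression needs a gene to express, however, and in this clone FLP has left with the cassette. Expect the locus to stay unchanged, and proceed as drafted.

1. Inoculate the colony into plain YPD.
2. Shake overnight at 30 °C.
3. Pellet the cells and extract the DNA.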